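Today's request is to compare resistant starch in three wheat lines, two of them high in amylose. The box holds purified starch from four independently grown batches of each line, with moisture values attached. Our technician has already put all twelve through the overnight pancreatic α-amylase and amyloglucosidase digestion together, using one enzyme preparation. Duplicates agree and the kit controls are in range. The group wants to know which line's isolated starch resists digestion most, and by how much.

Do I need another enzyme lot before quoting a difference? I would if these were wholemeals. In wheat wholemeal, a change of α-amylase lot can double the reading without disturbing the controls, and unequal shifts among flours can alter even a ratio obtained within one run. The suspected explanation, still unproven, is that something else in the flour hinders certain lots.

But these tubes contain purified starch, so the surrounding flour has been removed. Purified starch appears insensitive to the lot, admittedly on limited evidence, and all twelve samples shared one preparation anyway. I have no reason to hold up the analysis for more enzyme.

I will convert the results to dry weight and average the technical duplicates, leaving four biological values per line. After checking that the spreads are similar, I will run a one-way analysis of variance and give the pairwise differences with Tukey confidence intervals. The lot number goes in my records as usual, and the table will be headed as results for isolated starch, which is what the group asked about.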